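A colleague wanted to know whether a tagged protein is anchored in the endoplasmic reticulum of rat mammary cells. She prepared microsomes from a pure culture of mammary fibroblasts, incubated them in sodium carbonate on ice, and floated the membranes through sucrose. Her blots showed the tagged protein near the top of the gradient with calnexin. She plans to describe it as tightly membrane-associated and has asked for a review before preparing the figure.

Carbonate can overstate membrane association when organelles are packed with casein, as they are in the milk-secreting epithelium of a lactating gland. Some luminal protein then survives extraction and rises with the membranes. That material calls for saponin in a pH 7.4 buffer that dissociates casein micelles.

These microsomes, however, came from fibroblasts, which do not make casein. Despite their mammary origin, they contain no casein aggregates to disperse, so carbonate was an appropriate choice and her reading stands.

She should finish in the usual way. For replicates, she can keep to 0.1 M sodium carbonate for 30 minutes on ice, followed by ultracentrifugation and flotation. The figure should show equivalent portions of the extract and gradient fractions, with calnexin marking membranes and a soluble luminal protein, such as protein disulfide isomerase, serving as the routine control for release.

Her phrase "tightly membrane-associated" is suitable. Resistance to carbonate does not by itself prove that a protein spans the bilayer, and she makes no such claim. She can go ahead with the figure.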